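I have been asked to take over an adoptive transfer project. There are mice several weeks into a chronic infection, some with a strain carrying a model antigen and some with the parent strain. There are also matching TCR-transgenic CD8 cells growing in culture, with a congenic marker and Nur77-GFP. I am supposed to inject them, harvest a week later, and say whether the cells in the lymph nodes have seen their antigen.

A week after transfer into a chronic infection, expanded cells can be equally green with or without antigen, even when extensively divided cells are about five times as frequent with it. If I let GFP decide, I could report a false negative. I need a record of division.

Why would the reporter miss it? It might stay on from culture, be induced by infection without antigen, or fade after an early encounter. That is unresolved, and the evidence covers only one model and time point. I can check mine by seeing whether GFP separates the two infections.

So I will rest the expanded cells, note their starting GFP, and add CellTrace Violet just before injecting them intravenously. Recipients must be matched for time since infection. The parent strain is my negative control, because healthy mice would tell me nothing about bystander division.

Could I save animals by using a distant node as the baseline? No, it could be just as positive as the draining one. Even a nearly blank PCR would not reassure me, since antigen might remain from the acute phase.

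On day seven I will keep draining nodes, distant nodes and infected tissue apart. I must find donors by their congenic marker, or I will lose precisely those that divided most. Unlabelled host CD8 cells will show me where complete dilution lies.

For every sample I then want F = 100 × fully diluted donors / all donors. That describes what I recover, and cannot tell me what proportion originally responded. For each node type I will take the antigen group's mean minus the parental mean, with experiment as a block. If that stays positive across repeats, stimulation is antigen-dependent.

I also expect dye-negative donors to gather in infected tissue only with antigen. Heavy dilution in controls would make me suspect culture or bystander effects. To say where recognition happened, I would need an earlier harvest or an egress block after homing.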